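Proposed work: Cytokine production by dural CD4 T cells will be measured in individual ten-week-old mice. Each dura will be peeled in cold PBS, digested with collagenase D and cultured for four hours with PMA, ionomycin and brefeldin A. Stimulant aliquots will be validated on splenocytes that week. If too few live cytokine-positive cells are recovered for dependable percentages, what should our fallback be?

Colleague's comments: Most readers would blame spoiled stimulants, but your splenocyte validation covers that. What catches my attention is that the cells undergo a severe procedure immediately before their abilities are judged. Routine preparation can remove the very behaviour being sought. Cultured cells deprived of serum, for example, can stop activating their own growth receptor, probably because their supply of its ligand falls.

Your equivalent is the digest, after which cells probably cope badly with prolonged activation. A low yield could then be misread as showing that the dura holds hardly any responsive T cells.

The next thing to try is stimulating the undigested dura and dissociating it afterwards. Submerge it for four hours with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, then digest for 30 minutes. The claim of substantially better viability rests on one laboratory's experience, so compare the orders on a few matched duras, counting live CD4 cells as well as scoring viability. I would do that now, and make stimulation first your default if it holds up.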